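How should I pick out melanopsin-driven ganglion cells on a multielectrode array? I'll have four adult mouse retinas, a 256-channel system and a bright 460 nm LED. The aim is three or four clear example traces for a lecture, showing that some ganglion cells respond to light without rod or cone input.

Best answer: Detection by spiking under synaptic blockade demands more than photosensitivity, and any added demand can hide true positives. The biotin-tagging enzyme AirID similarly looks dead when judged by self-tagging, possibly because it lacks accessible sites.

Blockade may miss two thirds of putative melanopsin cells, probably because their currents cannot trigger spikes alone. Experience varies, so anyone taking a census should check with a cone-matched spectral comparison before drugs and accept either result.

You, however, need only a few examples, and overlooked cells cannot undermine those you find. Add 80 µM DNQX and 130 µM DL-AP4, and confirm that responses to 500 ms flashes vanish. Give ten 10 s steps, 90 s apart, and choose your clearest repeatable responders.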